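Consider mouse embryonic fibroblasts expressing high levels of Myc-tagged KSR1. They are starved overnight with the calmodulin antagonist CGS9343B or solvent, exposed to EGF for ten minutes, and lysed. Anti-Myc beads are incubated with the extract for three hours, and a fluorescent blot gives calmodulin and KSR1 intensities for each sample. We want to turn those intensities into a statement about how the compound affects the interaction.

Begin with the bands. Within the detector's linear range, KSR1 intensity K is proportional to the scaffold captured. Calmodulin intensity C is proportional to that amount multiplied by the fraction occupied, f, and the fraction of complexes surviving handling, s. Thus C/K is proportional to f × s.

Next, keep s constant and above zero. Compare 1 mM calcium with 1 mM EGTA during lysis and washing, and expect chelation to abolish recovery. Complete re-equilibration in the extract would erase information about f, but differences in this complex can endure hours in calcium buffer.

Divide by the resting solvent sample to cancel the constants:

R = (C/K) / (C/K in resting solvent).

Now let b be a treatment's resting R, and let q be the fraction of complex that EGF releases. Then:

R(EGF) = b × (1 − q).

One measurement cannot determine two unknowns, which is why comparing only EGF-treated samples fails. It also follows that a drug can raise R(EGF) simply by lowering q.

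First, therefore, follow drug-free cells at 0, 1, 5 and 10 minutes to confirm that release occurs and finishes. Then measure solvent and drug, each with and without EGF, in at least three independent experiments, and calculate:

Δ = R(EGF) − R(resting) = −b × q.

EGF rapidly removes nearly all calmodulin from KSR1, so solvent gives Δ near −1. CGS9343B leaves b near 1 but brings q close to zero, giving Δ near 0. The antagonist sample should consequently hold more complex after EGF.

Finally, the algebra does not explain why q fell. Check receptor activation, viability, protein abundance and resting MEK and ERK binding. Fractionate the cells, since retained complex can accompany reduced membrane ERK activation. Support for this behavior is narrow, so repeat with an unrelated antagonist and normal KSR1 levels before extending it.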